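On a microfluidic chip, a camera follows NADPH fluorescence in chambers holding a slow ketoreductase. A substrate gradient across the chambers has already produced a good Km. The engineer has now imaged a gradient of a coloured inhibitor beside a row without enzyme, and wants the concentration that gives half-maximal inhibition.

Each chamber dims through turnover plus drift, so net signal loss equals brightness × rate + drift mismatch. A quenching inhibitor shrinks both brightness and rate. Despite the good Km, blanks can therefore outpace reactions, and dividing by recalibrated brightness leaves the answer negative.

Product equals rate × time and has essentially no background. Unless inhibited chambers clearly outpace blanks, repeat the incubations in tubes, stop them during linear turnover, and quantify product by chromatography and mass spectrometry with an internal standard. Fit product against dose to locate half the uninhibited yield.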